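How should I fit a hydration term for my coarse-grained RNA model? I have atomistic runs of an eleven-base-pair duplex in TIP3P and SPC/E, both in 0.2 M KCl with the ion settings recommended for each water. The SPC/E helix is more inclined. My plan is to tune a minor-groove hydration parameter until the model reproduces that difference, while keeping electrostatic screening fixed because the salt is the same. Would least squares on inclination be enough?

The fit would probably converge, but it could store an ion effect in your hydration parameter. Your two runs share a concentration without necessarily sharing the amount of bound potassium. The K⁺ recommended for SPC/E sits more often against phosphates and in the major groove, where it plausibly reduces backbone repulsion and compacts the helix. That is likely to be the larger part of your difference, so holding screening fixed pushes it into the wrong term.

Get the right fitting target first.

1. Add a run of SPC/E with the TIP3P ion parameters and one of TIP3P with the SPC/E parameters. These are for diagnosis only.
2. Give all four systems the same box size and ion numbers. Extra salt alone can add about a degree, and a larger box with only neutralizing ions can sharply reduce contacts.
3. Start with about a microsecond each, and repeat runs to find your uncertainty. Average inclination over the inner seven pairs. Don't fit end-to-end distance, because fraying contaminates it.
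4. Calculate d1 as the inclination with SPC/E ions minus that with TIP3P ions, both in SPC/E water. Calculate d2 the same way in TIP3P water. The ion share is (d1 + d2)/2.
5. Take your matched SPC/E value minus your matched TIP3P value, and subtract the ion share. This remainder is the most your hydration term should be asked to explain.
6. Find each cation's distance to the nearest RNA atom, and count the shells bounded by the minima near 3.5 and 6.3 Å. Confirm that occupancy and inclination both move with the ion set.

If d1 and d2 differ beyond noise, water and ions interact, and independent additive terms will miss that. If the remainder is within noise, you have no hydration signal to fit yet. Water can contribute, and the dominance of ions has had little testing across sequences and force fields, so use your own decomposition.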